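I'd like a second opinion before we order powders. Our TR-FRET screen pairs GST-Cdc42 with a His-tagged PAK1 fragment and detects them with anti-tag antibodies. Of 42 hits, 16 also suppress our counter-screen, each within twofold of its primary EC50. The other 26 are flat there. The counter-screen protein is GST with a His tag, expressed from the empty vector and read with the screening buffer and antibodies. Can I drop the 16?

Rescuing those 16 as possible Cdc42 binders would spend your budget on assay interference. Such a rescue is warranted when the counter-screen protein is the target carrying both tags, or a close relative. Real ligands can lower that signal, so you would hold them until a tag-only control had been run.

Your protein comes from the empty vector and contains neither Cdc42 nor PAK1. You have already run the deciding control, and the ordinary reading applies.

1. Drop the 16. They inhibit at similar concentrations with neither partner present, so effects on tags, antibodies or light adequately explain their primary activity.

2. Inspect the donor channel for optical interference among the other 26, then order the clean ones and repeat their dose responses.

3. Measure binding to GST-free Cdc42 by SPR or thermophoresis. A flat counter-screen does not tell you where a compound binds.

4. Confirm disruption of the native complex by co-immunoprecipitation, normalised to recovered bait, and then test Cdc42 activity in cells.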